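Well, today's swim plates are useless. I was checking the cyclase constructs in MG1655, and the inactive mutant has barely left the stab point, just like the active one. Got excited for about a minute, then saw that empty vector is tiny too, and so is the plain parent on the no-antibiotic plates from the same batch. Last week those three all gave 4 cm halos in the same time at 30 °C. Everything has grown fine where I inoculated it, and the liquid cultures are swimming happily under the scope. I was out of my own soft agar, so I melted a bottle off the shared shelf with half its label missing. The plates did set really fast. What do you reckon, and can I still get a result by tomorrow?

That bottle was almost certainly ordinary 1.5% agar. The fast set fits, and cells that grow and swim in liquid but can't move even as the plain parent point straight at the plates. Press a spare with a tip: swim agar is barely a gel, while regular agar is firm. Today's run says nothing against your constructs.

Yes, you can get a result by tomorrow. Make last week's recipe fresh from powder, typically 1% tryptone, 0.5% NaCl and 0.3% agar. Autoclave, cool to about 50 °C, add antibiotic and inducer as needed, and pour 25 mL per plate. Let them set for two or three hours with the lids on. Meanwhile, dilute your cultures 1:100 so they're growing when the plates are ready.

Stab about 1 to 2 µL halfway into the agar, with active, inactive and empty vector on the same plate, in triplicate, and the parent on its own antibiotic-free plate. Incubate lid up at 30 °C for the same time as last week. If that was a daytime run, either inoculate first thing tomorrow or leave them at room temperature overnight so the halos don't merge. Pour enough to do both, and you'll have a backup.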